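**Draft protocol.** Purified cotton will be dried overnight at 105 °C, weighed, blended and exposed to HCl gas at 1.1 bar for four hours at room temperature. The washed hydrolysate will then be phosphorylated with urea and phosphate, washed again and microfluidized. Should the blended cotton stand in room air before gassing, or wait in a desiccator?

**Comments.** Going directly from a night's heating into acid gas raises the question of what the oven leaves behind, since a dry solid can still hold reagents. Cotton incompletely cured with urea and phosphate blackens instantly and irreversibly in HCl, probably from urea residues, and needs two to three days of heating to finish losing mass. That requires urea to have been added before the gas. Yours is added afterwards, so the reactor receives clean cellulose and overnight drying is fine.

Choose room air, because hydrolysis needs a little water on the fibers.

1. Dry overnight, weigh and blend as drafted.
2. Leave the cotton in room air to take up about 6% moisture.
3. Hydrolyze for four hours, then flush out the gas.
4. Wash the solid and proceed to phosphorylation.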